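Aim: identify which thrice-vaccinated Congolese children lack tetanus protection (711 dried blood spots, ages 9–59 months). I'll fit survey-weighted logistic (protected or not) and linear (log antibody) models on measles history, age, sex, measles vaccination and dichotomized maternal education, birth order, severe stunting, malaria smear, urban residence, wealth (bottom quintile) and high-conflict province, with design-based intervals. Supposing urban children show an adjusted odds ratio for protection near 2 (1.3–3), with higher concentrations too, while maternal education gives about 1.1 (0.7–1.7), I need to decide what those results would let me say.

The first thing I would consider is whether the model can separate residence from education, since urban families tend to be better educated, wealthier and less affected by stunting. Severe overlap would make the coefficients unstable, but it would show up as wide intervals. Yours imply standard errors of roughly 0.21 and 0.23 on the log-odds scale. A simple random sample of 711 with a reasonably balanced predictor and outcome would give roughly 0.15 to 0.18, so weighting, clustering and correlated predictors together have cost only a modest amount of precision. That cost is already in your intervals, and collinearity gives no reason to discard either estimate.

The other consideration is that your binary covariates leave some differences unadjusted. A bottom-quintile indicator, for example, does not distinguish middling from wealthy households, so residence may carry some of that contrast. Explaining away an odds ratio of 2 would take a factor strongly tied to both residence and protection. Partial confounding is more plausible, and it matters little for your aim of identifying who lacks protection, since residence remains a useful marker either way.

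You could therefore say that, among thrice-vaccinated children aged 9 to 59 months, urban children had about twice the adjusted odds of tetanus seroprotection (1.3 to 3), making rural children the more vulnerable group. The higher concentrations show that this is not just a product of the cutoff, although both models use the same measurements. For maternal education, report no clear adjusted association, noting that the interval allows anything from 30% lower to 70% higher odds. Add weighted predicted percentages protected by residence, since doubled odds do not mean doubled probability. These results support closer attention to rural children, while leaving open whether cold chain, dose timing, record accuracy or something else explains the gap.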